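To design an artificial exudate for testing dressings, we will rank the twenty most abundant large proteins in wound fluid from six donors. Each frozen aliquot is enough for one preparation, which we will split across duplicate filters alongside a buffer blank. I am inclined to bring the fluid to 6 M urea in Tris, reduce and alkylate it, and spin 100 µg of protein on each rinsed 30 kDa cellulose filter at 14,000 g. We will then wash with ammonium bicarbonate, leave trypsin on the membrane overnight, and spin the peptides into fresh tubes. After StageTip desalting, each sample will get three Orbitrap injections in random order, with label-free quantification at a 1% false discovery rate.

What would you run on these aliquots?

The preparation suits the question well. A 30 kDa filter can lose small proteins, but the targets here are large, and unfolding in urea makes them still easier to retain. Albumin and immunoglobulins will probably dominate the spectra, which would matter in a search for rare markers. For a top twenty it is unlikely to be limiting, and depletion would remove the very ingredients the artificial exudate needs.

With only one preparation per aliquot, I looked for handling artefacts that could pass for real composition. Keratin could come from the wound or the bench, and the buffer blank should expose a substantial bench contribution. A leaking membrane could resemble a donor with little protein, but it would show up as disagreement between the duplicate filters. Urea can carbamylate proteins, although there is no heating step and it is washed out before the overnight digestion. Wound proteases may also have cut some proteins before collection, so peptides cannot prove that their parent was intact. That limits the interpretation somewhat, but I doubt it would change the main ingredients of the recipe.

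The ambiguity I take more seriously is that a protein can give a large summed intensity either because there are many copies or because each copy yields many peptides. Fibronectin and alpha-2-macroglobulin would rank higher by summed signal than by molar amount. For a recipe weighed out in grams per litre, however, that is broadly the behaviour you want, since summed intensity roughly follows mass. Differences in ionisation will still shuffle close neighbours, so I would trust the broad order more than the distinction between nineteenth and twenty-first.

I would run the aliquots exactly as you describe and read the result as an approximate ranking by mass across the six donors.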